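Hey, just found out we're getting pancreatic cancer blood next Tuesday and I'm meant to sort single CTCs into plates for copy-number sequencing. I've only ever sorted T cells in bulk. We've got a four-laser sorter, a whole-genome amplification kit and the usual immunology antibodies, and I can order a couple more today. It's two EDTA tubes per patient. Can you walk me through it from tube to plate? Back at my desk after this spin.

I'd index sort live, nucleated, EpCAM-positive cells after red cell lysis. Some CTCs carry CD45, so depleting or gating it out risks losing them. Expect very few CTCs, and sometimes none. Today, order EpCAM-PE, plus Hoechst 33342 and a viability dye if needed.

1. Rehearse before Tuesday with about 100 EpCAM-positive cells, such as Capan-1, spiked into healthy blood, continuing through amplification. Use unspiked blood to set gates.
2. Keep patient tubes at room temperature and start within four hours. Pool them, saving 200 µL for germline DNA.
3. Lyse red cells with ammonium chloride for about ten minutes, spin at 300 g for five minutes and wash. Use low-binding tubes and PBS with 0.5% BSA and 2 mM EDTA.
4. Fc block, then stain for 20 to 30 minutes with EpCAM, the dyes, CD45 in its own channel, and a lineage channel pooling CD3, CD14, CD16, CD19, CD20, CD56 and, if available, CD66b. Hoechst works best with UV excitation, so use DRAQ5 if your lasers don't suit it. Avoid fixation, which compromises amplification.
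5. Use a 100 µm nozzle, about 20 psi, single-cell mode and a low event rate. Check alignment by sorting onto a sealed plate, including the corner wells, because missing the liquid is a common failure.
6. Gate singlets and scatter generously, since CTCs can be large or leukocyte-sized. Take EpCAM-positive, lineage-negative cells regardless of CD45. Collect EpCAM-positive, lineage-positive events in separate wells, since pancreatic CTCs can also carry CD16. Sort into PCR plates containing your kit's specified collection buffer, usually a few microliters. Don't spend patient sample on setup.
7. Include three no-cell wells and several single leukocytes as diploid references.
8. Seal, spin immediately, freeze on dry ice and store at minus 80 °C.

Check your amplification chemistry today, as PicoPLEX or Ampli1 generally gives cleaner copy-number profiles than conventional MDA. Around 0.5 to 1 million reads per cell resolves large changes, and shared aberrations are your best evidence of tumor origin. CD45-positive or lineage-positive events may be leukocytes or doublets, so image a few if you can and treat them as unconfirmed until sequenced.

Book several extra hours for sorting unenriched blood. If that's impossible, order a CD45 depletion kit today and check its losses in the rehearsal, remembering that ordinary spiked cells won't reveal the loss of CD45-positive CTCs.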